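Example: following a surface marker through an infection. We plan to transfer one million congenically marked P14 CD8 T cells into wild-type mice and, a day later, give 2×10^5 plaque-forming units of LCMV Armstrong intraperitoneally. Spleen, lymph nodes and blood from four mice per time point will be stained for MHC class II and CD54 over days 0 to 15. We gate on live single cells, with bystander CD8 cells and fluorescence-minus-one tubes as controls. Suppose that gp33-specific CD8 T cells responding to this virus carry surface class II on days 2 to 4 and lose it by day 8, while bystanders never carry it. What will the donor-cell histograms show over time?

I start with what this staining was built for: small, resting lymphocytes that travel singly, have low autofluorescence and make the proteins they display. My day 2 to 4 donors will be large blasts fresh from contact with dendritic cells. Mouse T cells also make little or no class II, so they probably acquire it from those partners. The antibody will detect borrowed protein just as well, but could I be seeing attached dendritic cells or brighter background? Either would have to affect much of the donor population to move its main peak. Singlet gating removes most conjugates, and donor cells in the fluorescence-minus-one tube reveal the blasts' background. I just need a scatter gate wide enough to keep them.

I also wonder whether a million transgenic cells behave like a normal repertoire. With roughly a tenth engrafting, they outnumber endogenous gp33 precursors several hundredfold or more, which can increase competition and bring the response forward. To erase the signal, though, competition would have to leave most donors unstimulated, and this replicating infection should recruit most of them. Could the transfer instead create the display artificially? The premise gives it to responding gp33-specific cells generally, and I am asking about the donors themselves. Their number might alter brightness or timing a little, but it also makes them countable this early.

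So I expect a transient rise and fall. On day 0, donor class II histograms will overlap the bystanders and the fluorescence-minus-one control. On days 2 to 4 they will shift right or develop a positive shoulder, most readily seen in spleen and nodes, since early responders are scarce in blood. They will return to background by day 8 and stay there through day 15, while bystanders remain negative throughout. CD54 will probably rise with activation, but need not fall alongside class II.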